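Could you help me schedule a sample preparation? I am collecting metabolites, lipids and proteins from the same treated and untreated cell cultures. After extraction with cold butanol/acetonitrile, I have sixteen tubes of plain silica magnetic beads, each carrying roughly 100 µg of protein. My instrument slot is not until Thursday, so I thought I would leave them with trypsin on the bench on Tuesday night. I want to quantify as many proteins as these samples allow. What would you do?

Even with days to spare, I would use a short, hot digest. On these solvent-aggregated samples, a night on the bench with standard trypsin is likely to cost you a fifth or more of your identifications.

Suspend each pellet in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 10 µg of heat-stable rapid trypsin, then shake at 1,000 rpm and 60 °C for 40 minutes. If enzyme is tight, 4 µg for 60 minutes does nearly as well. Collect the liquid on a magnet, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

This advice has a small evidence base, and it concerns the enzyme, dose, buffer and heat as a package. It does not mean that time itself does harm. To confirm it in your cells, prepare about four spare aliquots each way with matched protein amounts. Compare protein and peptide counts, sequence coverage and replicate agreement. The overnight tubes may well win on missed cleavages, but that score cannot see whatever stayed on the beads.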